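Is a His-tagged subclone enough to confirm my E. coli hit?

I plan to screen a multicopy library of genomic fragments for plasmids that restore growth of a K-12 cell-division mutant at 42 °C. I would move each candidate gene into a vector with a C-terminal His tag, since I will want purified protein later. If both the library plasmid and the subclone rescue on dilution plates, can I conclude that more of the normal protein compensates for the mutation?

Not yet, because it is possible that neither plasmid makes the normal protein. A fragment that ends inside a gene can add a vector-encoded tail, and your subclone has a tail by design. In H3K36R budding yeast on caffeine, either a vector tail or a Myc tag makes Sgv1 suppress although the wild-type gene does not. That doesn't establish the same for your bacterium or tag, but it is a good reason to check.

Sequence both junctions of the library plasmid. Translate any frame that enters the vector to its first stop, noting residues lost and gained. Then put the complete, untagged gene, with its native promoter and downstream sequence, into the library vector. Spot it at 42 °C beside empty vector, the library plasmid and the His construct on the same plates.

If it fails, keep the hit. Rebuild the exact library variant and a full-length version with an unrelated tail, using identical flanking sequences. Rescue by both points to the altered terminus.

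Conclude that more normal protein compensates only if the untagged gene rescues comparably.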